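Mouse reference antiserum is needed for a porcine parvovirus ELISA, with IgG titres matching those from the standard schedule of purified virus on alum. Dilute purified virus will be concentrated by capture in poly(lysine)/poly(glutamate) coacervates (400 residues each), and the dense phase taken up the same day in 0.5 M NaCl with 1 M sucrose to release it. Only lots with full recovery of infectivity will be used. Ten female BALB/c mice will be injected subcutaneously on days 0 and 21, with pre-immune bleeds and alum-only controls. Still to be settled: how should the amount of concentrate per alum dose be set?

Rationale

Matching the standard titres requires the same amount of capsid antigen, presented on alum in the same way. For purified virus, total protein is a fair measure of that amount. Here it is not, because the dense phase consists largely of synthetic polypeptide, which contributes to or interferes with common protein assays. Damage during capture is a lesser concern, since parvovirus capsids are robust and full recovery of infectivity is already required. Salt and sucrose would irritate tissue if injected undiluted, but both are readily reduced.

Dosing by infectious units therefore looks attractive. However, releasing the virus does not remove the polymers, and infectivity is measured after extensive dilution, where their presence may go unnoticed. An injection is far less dilute. As salt falls towards physiological strength, chains of 400 residues can reassociate and recapture virus. Poly(glutamate) can also compete with capsids for positively charged aluminium hydroxide, while poly(lysine) and its complexes can act as adjuvants or depots. Equal infectious doses could thus give higher or lower titres than the standard schedule. Neither pre-immune bleeds nor alum-only controls would reveal the cause, because neither involves the polymers.

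The size and direction of that effect cannot be predicted, so no correction to the volume would reliably compensate for it. Adding more concentrate also adds more polymer. Removal is practical, however, because the capsids are far heavier than the individual chains and tolerate salt concentrations that keep those chains apart.

The dose will therefore be set to the same capsid content as the standard inoculum, measured as VP2 band intensity against that preparation, with alum amount and injection volume unchanged. The one added precaution is to pellet the virus out of the polymers in salt high enough to dissolve the complexes fully, then resuspend it in the standard buffer before that measurement. Interference from carryover is a plausible risk rather than an established outcome, but with it removed, titres within the usual variation between mice are likely.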